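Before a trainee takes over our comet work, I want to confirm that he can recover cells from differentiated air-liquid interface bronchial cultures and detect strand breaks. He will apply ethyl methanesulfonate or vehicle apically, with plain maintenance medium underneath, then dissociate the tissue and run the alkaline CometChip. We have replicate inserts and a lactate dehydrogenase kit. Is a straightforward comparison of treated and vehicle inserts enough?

The basal medium contains no repair inhibitors, so your comparison is sound. Differentiated bronchial cultures develop extra background when given the standard 1 mM hydroxyurea and 10 µM cytarabine to reveal bulky adducts, and that calls for downward titration. Ethyl methanesulfonate gives an alkaline comet signal without either drug, leaving nothing to titrate.

Have him process both groups together, minimize time at room temperature, and compare median percent tail DNA per insert. Expect vehicle values around 10–20%. A clear increase without substantial lactate dehydrogenase release shows that he can detect the damage.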